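Dear student,

Checks that have a weakness in common can all endorse the same mistake.

Fly geneticists may disable a gene by RNA interference, then by CRISPR in body cells, and get sick flies twice. Yet mutants born without the gene can be healthy. Sickness is so easily provoked that the two methods possibly cause it for unrelated, spurious reasons.

Population geneticists save money by running mixed DNA from many animals on one array. This can make populations look more distinct than they are. Testing fresh mixtures offers false comfort, since they are distorted too. In both fields, the useful check is one that can't go wrong that way: inherited mutants, or animals typed singly.

Now consider your project.

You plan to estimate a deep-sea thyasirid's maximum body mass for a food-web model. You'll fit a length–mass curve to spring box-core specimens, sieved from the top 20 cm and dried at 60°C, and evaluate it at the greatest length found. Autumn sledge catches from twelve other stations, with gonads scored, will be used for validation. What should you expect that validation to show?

I wouldn't be surprised by close agreement, even if the estimate is too low. The sledge catches are your fresh mixtures: new material, again from near the surface. And as with the flies, different faults could give one outcome, with the sledge passing over buried animals and the corer landing between rare ones. Those explanations are untested, and your species may truly be tiny. But geneticists can measure their distortion by retyping the same animals, whereas remeasuring yours won't reveal any that stayed on the seabed.

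Hundreds of small thyasirids, ripe ones included, don't establish how large the species grows or its final shape. Validate against trawls that dug deeply and came up heavy with sediment. Search those lots for big shells under other names, confirm them by prodissoconch or DNA, and refit the curve with them, since proportions can change. There is no correction factor to borrow. Without such material, enter your figure as "largest observed; full-grown mass unconfirmed".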